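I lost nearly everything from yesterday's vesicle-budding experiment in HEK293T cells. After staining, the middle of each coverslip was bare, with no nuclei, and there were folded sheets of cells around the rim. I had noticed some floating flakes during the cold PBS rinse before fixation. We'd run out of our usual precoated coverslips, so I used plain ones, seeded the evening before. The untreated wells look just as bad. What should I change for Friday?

Coat the coverslips and drop the cold rinse. HEK293T cells grip plain glass poorly, and cold PBS lifts them in sheets, which explains your flakes.

Cover the glass with 0.1 mg/mL poly-D-lysine for an hour, rinse three times with sterile water and let it dry. Seed two days ahead if possible, aiming for 60 to 70% confluence at fixation, since confluent layers peel together.

On Friday, skip the rinse and add an equal volume of warm 8% PFA directly to the medium for 15 minutes. If you only have 4%, remove the medium and add it immediately, one well at a time. Wash by hand down the wall, without vacuum.

Try a spare coverslip first and check it under phase contrast. If cells still lift, use fibronectin or your precoated coverslips.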